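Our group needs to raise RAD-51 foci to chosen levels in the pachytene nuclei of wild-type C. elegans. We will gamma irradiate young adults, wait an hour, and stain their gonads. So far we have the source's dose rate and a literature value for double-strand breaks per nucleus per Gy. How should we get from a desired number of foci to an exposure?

Set your first dose with this formula, which is based on focus counts: Gy ≈ (foci wanted − 5) / 0.7. Mid-pachytene nuclei should show around 12 foci after 10 Gy and 25 after 30 Gy, background included, and the formula is unreliable far outside that interval. The usual 2 to 2.3 breaks per Gy would leave you badly underdosed, because foci accumulate at only about a third of that rate.

Next, see whether this holds in your hands, as laboratories do not all agree. Bracket the estimate generously, for example with 0, 10, 20, 30 and 45 Gy. Treat worms 22 to 24 hours after L4, fix at one hour, and examine at least six gonads per dose from two biological replicates. Count mid-pachytene foci in deconvolved stacks with 0.2 micrometer steps, leaving out apoptotic nuclei. Interpolate your working dose, then confirm it on another batch.

If you need normally placed foci, aim for 30 Gy or less. From 60 Gy upward, they no longer favor the outer thirds of chromosomes.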